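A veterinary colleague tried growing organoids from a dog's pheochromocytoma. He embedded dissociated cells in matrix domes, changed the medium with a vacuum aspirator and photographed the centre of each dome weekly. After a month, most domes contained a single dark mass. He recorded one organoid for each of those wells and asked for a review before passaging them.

The count is premature. In adult human pheochromocytoma cultures, organoids can develop outside the dome from about two weeks, while cells inside contract into a separate dense cluster. That evidence is slim and may not extend to dogs, but central photographs cannot settle the matter. He should scan entire wells, tally outside organoids and inside structures separately, and exclude contracted masses from the yield. He should also feed by gentle pipetting and inspect the spent medium. At passage, he should collect the medium and floor rinse first, keeping the masses apart.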